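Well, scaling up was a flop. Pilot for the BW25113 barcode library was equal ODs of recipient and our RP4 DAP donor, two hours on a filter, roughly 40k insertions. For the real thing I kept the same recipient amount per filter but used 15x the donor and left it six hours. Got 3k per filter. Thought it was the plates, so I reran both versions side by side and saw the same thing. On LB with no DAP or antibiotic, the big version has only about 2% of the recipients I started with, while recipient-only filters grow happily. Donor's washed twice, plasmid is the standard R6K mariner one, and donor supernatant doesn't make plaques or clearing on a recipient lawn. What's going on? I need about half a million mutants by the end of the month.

Your donor is most likely killing the recipient through repeated mating, called lethal zygosis. Standard suicide vectors lack RP4's entry-exclusion gene, trbK, so recipients stay open to further mating. A heavy donor excess for six hours can damage their envelopes, which fits the lost viability and inactive supernatant. Competition in the crowded filter may contribute, but wouldn't readily explain a 98% loss. A donor toxin or phage is less likely, though a negative supernatant doesn't fully exclude either.

Go back to the pilot and multiply the filters:

- Keep equal ODs, two hours and the same cells per filter area. Thirteen filters should give about 500k, so I'd run 18 to 20 to allow for losses and duplicates.
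- Wash off the DAP, pool, and titre a sample. Spread the rest over enough large selective plates to keep colonies separate, with little outgrowth beforehand, since that mostly adds siblings.
- Check that the donor pool has several times more barcodes than your target, and grow it from a whole aliquot.

If you want confirmation, compare 1:1 and 15:1 at two and six hours, counting recipients and insertions. Add a transfer-deficient relative of the donor at 15:1, which should spare the recipient if conjugation is responsible. The plasmid-free donor won't do, because it still carries RP4's machinery.

Don't delay production for that test, and leave out the 15x material, which may be biased towards mutants that resist killing.

For later libraries, you can protect recipients by expressing trbK from inside the transposon, though it stays in every mutant and may affect fitness or later RP4 matings. Backbone placement avoids that but is unproven. Check survival and yield at your ratio either way.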